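When does a correct reading support a wrong claim? To measure free cysteine in cells, analysts often trap it with a capping reagent. The reagent also draws cysteine out of a reversible complex with pyruvate, so the result covers both pools and can hide a real fall in the free one.

To judge disease pressure on potted grass, ecologists add up soil DNA reads from fungi classed as plant pathogens. That class covers parasites of any plant, and a treatment difference can rest on one fungus that probably infects moss. In each case, the measurement is broader than the claim.

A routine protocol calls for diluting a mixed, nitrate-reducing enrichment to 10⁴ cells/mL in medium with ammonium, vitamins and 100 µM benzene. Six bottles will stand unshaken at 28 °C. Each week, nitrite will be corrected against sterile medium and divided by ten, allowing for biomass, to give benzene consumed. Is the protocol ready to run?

The calculation assigns a shared product to a single source, which is thereby credited with whatever the others supply.

| Case | Total | Target | Also counted |
|---|---|---|---|
| Cells | Capped cysteine | Free cysteine | Bound cysteine |
| Pots | Pathogen reads | Grass pathogens | Probable moss parasite |
| Bottles | Nitrite | Benzene oxidation | Oxidation of other donors |

The early estimates will therefore run high, and sterile medium corrects none of this. Unlike sequence reads, nitrite cannot be sorted by origin afterwards, so the protocol must change before it starts.

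Such dilute cultures can grow well and release about 0.5 mM nitrite before degrading any benzene, probably because non-degraders consume the vitamins first. The formula would call that half the benzene. Real degradation then brings slower nitrite accumulation. Delete the division by ten, add weekly benzene measurements by gas chromatography, and include inoculated bottles without benzene. Record a steady early nitrite rise as nitrate reduction, with benzene probably still intact.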